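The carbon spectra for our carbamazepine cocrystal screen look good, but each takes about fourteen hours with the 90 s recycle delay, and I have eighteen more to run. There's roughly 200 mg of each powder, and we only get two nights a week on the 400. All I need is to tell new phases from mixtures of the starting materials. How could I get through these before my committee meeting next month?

I'd screen all eighteen by powder diffraction and save NMR for new or ambiguous patterns. For those, or all of them if diffraction isn't available:

1. Cut the scans. Using 128 takes 3.2 hours and retains about half your signal-to-noise, usually enough for fingerprinting. At four per night, eighteen take five nights, provided someone or a sample changer swaps rotors.
2. Fill the largest rotor that spins fast enough, since you have plenty of powder.
3. Estimate proton T1 by proton-detected saturation recovery and recycle at 1.3 times T1. Short delays can hide slowly relaxing leftover carbamazepine.
4. Overlay with the starting materials. Mixtures contain only their peaks, while new peaks suggest a new phase, once known polymorphs and carbamazepine dihydrate are excluded.

As a last resort, dry ball-mill a portion with 1.6 mol% anhydrous CuCl2 (30 Hz, 30 minutes). Paramagnetic copper may cut T1 to seconds, so remeasure it. Milling can itself create or destroy cocrystals, so check diffraction before and after.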